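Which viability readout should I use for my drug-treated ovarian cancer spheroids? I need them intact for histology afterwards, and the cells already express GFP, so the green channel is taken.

I'd use brightfield size plus DRAQ7, a far-red dead-cell dye. It avoids GFP, is well tolerated for days and leaves spheroids intact. Together, the two measurements help distinguish growth arrest from killing.

Add DRAQ7 at 1 to 3 µM and image before dosing, then daily with fixed settings in the Cy5 channel. Outline each spheroid in brightfield and measure its area and background-subtracted DRAQ7 intensity. Include vehicle wells, since large spheroids develop dead cores anyway, and spare spheroids killed with 0.1% Triton X-100 as a staining control. If your GFP is constitutive, its loss provides free supporting evidence of death.

To measure living tissue, try LysoTracker Deep Red in place of DRAQ7, at 20 nM for eight hours after treatment. It accumulates in the viable outer layers, so total fluorescence tends to follow ATP. Check that in parallel wells, since ovarian lines, longer treatments or drugs acting on lysosomes may behave differently.

Propidium iodide at about 1 µg/mL is a cheap endpoint alternative if you lack far-red. If you need a plate reader assay, LDH-Glo uses just a few microlitres of medium, so the reagent never touches the spheroids. Include a medium-only blank, because serum contains LDH. CellTiter-Glo 3D lyses the sample, so reserve it for parallel wells.

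For histology, rinse gently, fix in 4% formaldehyde for about an hour and embed in agarose before processing. Ovarian spheroids can be loose, so fix them in the well and transfer with wide-bore tips. A little eosin makes them much easier to find in the block.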